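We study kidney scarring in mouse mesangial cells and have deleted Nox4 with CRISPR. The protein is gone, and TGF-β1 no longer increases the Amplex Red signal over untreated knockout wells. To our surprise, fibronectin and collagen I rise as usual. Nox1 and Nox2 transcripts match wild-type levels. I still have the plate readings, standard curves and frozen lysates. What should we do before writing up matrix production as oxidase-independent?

Start with those plate readings, because a missing rise does not tell you how much peroxide remains. Convert them to H₂O₂ per mg protein per hour, and plot both genotypes, treated and untreated, on one axis. If the knockout is low and flat, depletion worked. If it is high and flat, another source may be supporting matrix production.

NOX1 can do this without any change in expression, while the shared subunit p22phox rises. Blot your lysates for p22phox, and profile NOXO1, NOXA1, RAC1, the NOX2 partners and the remaining isoforms. Keep every detectable oxidase as a candidate.

Next, give the knockout about 2.5 µM diphenyleneiodonium, reading H₂O₂ at 24 hours and matrix markers at 48 hours. Check viability, since it also inhibits other flavoproteins. Follow with transient Nox1 siRNA, which must lower both readouts to implicate NOX1. Claim redundancy only if single and combined knockdowns agree in unedited cells and a second line.

Reports from different laboratories conflict, so test this in your mesangial cells. For now, write that losing NOX4 was insufficient to block induction.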